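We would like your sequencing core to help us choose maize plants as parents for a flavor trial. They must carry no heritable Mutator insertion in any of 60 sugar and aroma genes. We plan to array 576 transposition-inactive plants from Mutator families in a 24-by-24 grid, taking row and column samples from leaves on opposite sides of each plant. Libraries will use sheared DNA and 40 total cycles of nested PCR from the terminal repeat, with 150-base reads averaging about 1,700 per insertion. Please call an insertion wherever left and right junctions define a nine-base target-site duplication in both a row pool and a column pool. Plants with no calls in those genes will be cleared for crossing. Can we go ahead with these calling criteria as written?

What would a plant with no calls actually tell me? It could be free of insertions, or it could carry one that failed any of four required detections: two junctions in each of two pools. These criteria suit proving that an insertion exists, whereas your decision depends on not missing one.

Could leaf sampling hide a heritable insertion? That is unlikely. An inherited insertion should be present on both sides, and inactive plants should produce few new sectors. Could pooling dilute it away? A heterozygote supplies one of 48 copies of the locus in a 24-plant pool, but about 1,700 reads per insertion is generous for junctions that amplify normally.

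Does that average protect every junction? It does not, because it describes only what was recovered. Forty PCR cycles can strongly disadvantage a GC-rich flank, a damaged or divergent terminal repeat may not prime, and a repetitive flank may not map. A deletion beside an element can also remove one copy of the nine-base duplication while disrupting the gene. Inactivity today does not undo such inherited changes.

Wouldn't the second pool rescue these cases? I would not expect it to, since a sequence-dependent failure repeats in both. A carrier could show abundant reads from one end in its row and column and still be cleared. I cannot tell how often this happens in your families, but one such parent could compromise the trial.

So would I proceed as written? No. I would keep the grid and libraries, but withhold clearance wherever even one credible junction maps to a target gene, holding all candidate plants if only one pool shows it. I would release those plants only after individual locus-specific PCR resolves the signal. I expect few additional exclusions, and I am confident this rule is safer, although an element that primes at neither end would remain invisible.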